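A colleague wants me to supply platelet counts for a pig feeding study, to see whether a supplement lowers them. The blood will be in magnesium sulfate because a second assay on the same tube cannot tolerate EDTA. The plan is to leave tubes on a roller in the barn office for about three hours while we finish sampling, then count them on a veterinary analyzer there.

Three hours of rolling without EDTA worries me. Human platelets clump when rotated that long in magnesium sulfate, and Sysmex XN counts drop about 30%, whereas motionless tubes lose almost nothing. I cannot take either figure for granted in pigs on our instrument, but a handling loss could mimic or obscure a supplement effect.

I will first draw paired tubes from about ten pigs and count them straight away, by fluorescence if available. One of each pair will go on the roller, and the other will stand upright, inverted only at collection and before counting. After three hours I will recount both and average each arm's percentage change from fresh. Anything beyond about 4.5% fails. If rolling fails I will abandon it, and if standing fails too I will count sooner.

A low result from a rolled tube will be reported with its handling and repeated on fresh blood, with no blanket correction. Until the check is done, the tubes go in a rack and I count them as they are drawn.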